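A brain imager would reasonably assume that cleaning identical scans twice gives identical results. One common denoiser, however, starts randomly and removes different signals each time, sometimes reversing which pipeline looks best. Resampling participants from one run misses this. In general, an uncertainty estimate covers only what was allowed to vary.

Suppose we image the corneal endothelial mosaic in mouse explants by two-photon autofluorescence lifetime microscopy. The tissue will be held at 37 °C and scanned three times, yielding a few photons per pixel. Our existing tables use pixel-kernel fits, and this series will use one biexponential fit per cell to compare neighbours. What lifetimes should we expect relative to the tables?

The repeats all sit on one side of a processing change, so they can agree closely while sharing a displacement. Our three scans resemble the resampled participants, and photon grouping resembles the random start. Grouping is a fixed choice, though, so simply rerunning it will reveal nothing.

In dim retinal recordings, cell pooling can give longer mean lifetimes than kernels, possibly by uncovering the undersampled slow tail. Results vary among labs, and for cornea this is only a suspicion. Such a rise could be misread as a metabolic change, so check as follows.

1. Sum raw histograms within complete cells, excluding one-pixel borders.
2. Fit by maximum likelihood, requiring at least 300 photons.
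3. Fit kernels to the same recordings and report paired differences.
4. Thin cell histograms to kernel counts and refit. Lifetimes should fall if scarcity explains the gap.
5. Try a second estimator, since the offset may change, but keep one method across compared groups.
6. Compare neighbours by fit-free phasor coordinates, checking repeatability across scans, because even pooled fit components can repeat poorly.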